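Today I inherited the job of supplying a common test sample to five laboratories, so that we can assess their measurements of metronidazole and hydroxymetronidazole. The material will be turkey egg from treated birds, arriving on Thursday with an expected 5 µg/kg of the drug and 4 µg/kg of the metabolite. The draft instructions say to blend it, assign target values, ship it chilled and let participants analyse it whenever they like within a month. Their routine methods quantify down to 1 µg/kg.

I have to change the storage instructions first. Chilling does not hold these residues steady in hens' eggs, and I have no reason to trust it for turkey eggs. A laboratory measuring in week four could find less than half as much as one measuring on arrival, with both working perfectly. Their deuterated standards and fresh spikes would go in too late to show why.

On Thursday, then, I will pool and homogenise the eggs, assay a portion, and freeze everything else at −20 °C in single-use pots. That temperature keeps both compounds for a month in hens' eggs. The pots must travel frozen and be thawed only once.

What if a participant can only refrigerate? My planning factors for a month at 4 °C are 0.40 for metronidazole and 0.25 for hydroxymetronidazole, giving 5 × 0.40 = 2 µg/kg and 4 × 0.25 = 1 µg/kg. For a different wait, I could raise the factors to the number of months, though that is a guess which assumes first-order loss.

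The metabolite would land right on the quantification limit, with no margin. That participant would need something more sensitive, such as solid-phase extraction with concentration, and matrix-matched standards from perhaps 0.25 to 8 µg/kg, provided that range is validated. I could not fairly score their result against Thursday's target either.

These factors are poorly established and come from another species, so I need my own check on this actual material. I will hold pots at both temperatures and assay replicates against fresh standards after one week, while methods can still be changed, and again at the closing date. Each stored result divided by Thursday's result gives a retained fraction. Any extension of the deadline will need a further check.

Finally, the reporting form will ask for storage time, storage temperature and concentrations as measured, with no adjustment for presumed losses.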